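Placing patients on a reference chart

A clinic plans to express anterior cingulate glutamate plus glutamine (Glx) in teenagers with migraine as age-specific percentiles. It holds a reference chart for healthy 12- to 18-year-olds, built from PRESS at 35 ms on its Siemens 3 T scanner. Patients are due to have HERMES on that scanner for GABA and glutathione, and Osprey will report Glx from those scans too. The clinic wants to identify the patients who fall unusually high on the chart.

A percentile is a rank, so the patient's measurement must order people as the chart's does. In adolescents scanned this way, Glx from neither the HERMES sum nor the GABA difference spectrum reliably does so. Matching the chart's mean and spread would produce plausible percentiles while leaving the disputed order intact. The flagged patients could be quite different from those PRESS would flag.

The remedy is to acquire PRESS at 35 ms in the same voxel, processed as the reference data were. Sixty-four averages at 2-second intervals take about two minutes, with setup and a water reference on top.

Because agreement is not the same in every laboratory, the clinic should also use these paired scans to calculate each HERMES estimate's Spearman correlation with PRESS, with confidence intervals. A convincingly strong correlation would support ranking patients among themselves by HERMES. It would not make the absolute values interchangeable, which reading the chart requires. Report any HERMES-only Glx separately as exploratory, and assign percentiles from each patient's PRESS measurement.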